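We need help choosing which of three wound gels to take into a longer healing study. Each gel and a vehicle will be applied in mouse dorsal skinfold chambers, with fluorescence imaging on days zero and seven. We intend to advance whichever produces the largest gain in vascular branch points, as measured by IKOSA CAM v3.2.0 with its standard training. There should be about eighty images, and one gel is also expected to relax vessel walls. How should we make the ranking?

Most people would sort the exported counts after confirming that the overlays and lengths look sensible. That could select the wrong gel. In untreated C57BL/6J chambers, this version reports up to about ten times the manual branch count even when both signs are reassuring. Your treated vessels therefore need checking before its counts can decide anything.

The likely cause is that thick vessels get traced as meshes and single junctions get marked several times, although different rules about capillaries and junctions may contribute. Your relaxing gel could thus win just by widening existing vessels.

Build the ranking on hand counts, which are workable though not proven more accurate.

1. Settle which vessels qualify, including whether capillaries do, before opening the images.
2. Assign all eighty to one rater, with the gel labels hidden. Shared training does not remove systematic differences between people.
3. Have that person trace the vessels, skeletonize each tracing and count the junctions. At roughly twelve minutes apiece, budget sixteen hours.
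4. Subtract each mouse's day zero count from its day seven count over the same area, and compare each gel's gain with the vehicle's.

To find out whether the software could handle later rounds, compare it with those tracings on identical regions from every group, treating length and branches separately. Examine the widest vessels first, and record junctions within lumens, duplicates, artifacts and misses. Accept its counts only if they remain close in all groups, including the most branched fields. Where false junctions dominate, try retraining on chamber images and repeat the check on fresh ones.

No fixed divisor or subtraction will repair the ranking, since the ratio varies with the tracer and the gap grows with the count. Advance the gel with the best gain over vehicle in the hand counts.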